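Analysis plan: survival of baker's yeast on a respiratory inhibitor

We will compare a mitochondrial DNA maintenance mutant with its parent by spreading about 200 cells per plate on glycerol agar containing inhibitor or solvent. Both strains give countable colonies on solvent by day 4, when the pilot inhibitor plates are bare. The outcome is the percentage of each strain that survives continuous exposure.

The natural first move is to shorten the treatment, but that would measure recovery after drug removal. Bare plates may hold survivors growing too slowly to see, so we will extend incubation on the inhibitor. We will examine spare plates microscopically for budding microcolonies and, once those become countable, score both strains together. Solvent plates will be counted on day 4. Survival is 100 × treated colonies / solvent colonies, reported with both counting days. A delay is unproven for this mutant, so the spares will determine the endpoint.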